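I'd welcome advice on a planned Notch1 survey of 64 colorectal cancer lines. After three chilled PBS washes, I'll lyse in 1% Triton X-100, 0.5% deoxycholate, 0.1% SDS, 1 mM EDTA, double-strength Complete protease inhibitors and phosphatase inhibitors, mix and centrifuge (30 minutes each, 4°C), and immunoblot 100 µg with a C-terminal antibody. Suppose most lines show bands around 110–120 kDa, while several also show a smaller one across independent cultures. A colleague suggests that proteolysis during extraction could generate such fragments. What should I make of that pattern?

Read the pattern as Notch1 species that were present in the cells. Most lines express the normally processed receptor, and several also contain a shorter C-terminal form.

Notch1 is made as a precursor of roughly 300 kDa, which furin cuts in the Golgi. The two subunits separate on an SDS gel, so a C-terminal antibody mainly sees the transmembrane subunit at about 110–120 kDa. That band indicates expression, without necessarily implying signalling.

For your colleague's explanation to hold, a protease would have to work at 4°C, through double-strength inhibitors and EDTA, and do so reproducibly in only certain lines. Lines do differ in protease content, but your conditions leave little activity, and handling lapses would tend to give ladders or smears that vary between preparations. EDTA can trigger Notch cleavage in living cells, but here it arrives with cold detergents that disrupt γ-secretase, and it chelates the zinc that ADAM proteases need. Extraction damage is therefore an unlikely source of a discrete, recurring band, and I would keep your protocol.

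Score the main and smaller bands separately across the panel. If the smaller one runs just below the transmembrane subunit, the natural candidates are the ADAM-cleaved intermediate and the released intracellular domain. To find out whether those lines have activated Notch1, probe with a cleavage-specific Val1744 antibody, whose signal should fall after cells are treated with a γ-secretase inhibitor.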